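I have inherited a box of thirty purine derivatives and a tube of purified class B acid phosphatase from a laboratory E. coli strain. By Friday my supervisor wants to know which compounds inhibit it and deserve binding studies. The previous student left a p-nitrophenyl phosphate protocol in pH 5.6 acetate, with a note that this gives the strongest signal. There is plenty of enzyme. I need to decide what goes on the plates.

A quick list from that protocol could label real inhibitors as useless. A ligand can barely inhibit, or even stimulate, at the acidic optimum yet inhibit at pH 8. Evidence for outright reversal is slim, so I will check directly by running all thirty at both pH 5.6 and pH 8, incubating longer where turnover is slow. After quenching with NaOH and subtracting blanks, I will divide each rate by the vehicle rate at its own pH. Reproducible inhibition at either pH keeps a compound on my list, and I will not average the two.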